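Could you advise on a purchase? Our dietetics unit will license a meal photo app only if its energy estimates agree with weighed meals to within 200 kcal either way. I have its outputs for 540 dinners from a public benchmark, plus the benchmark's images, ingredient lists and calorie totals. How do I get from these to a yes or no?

Audit the benchmark's values before scoring the app, because a few grossly mistyped weights can widen agreement limits severalfold and make you reject a good product. With the outputs hidden, flag impossible dinners, abnormal ingredient portions and ingredients that don't match their totals. Check the images, correct only independently evidenced mistakes, and recompute calories. Keep real large meals and exclude irreparable entries. Then calculate mean(d) ± 1.96 × SD(d), where d is app minus reference, using both original and corrected values. Report both, counting changes and exclusions, and judge the corrected limits against your 200 kcal requirement.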